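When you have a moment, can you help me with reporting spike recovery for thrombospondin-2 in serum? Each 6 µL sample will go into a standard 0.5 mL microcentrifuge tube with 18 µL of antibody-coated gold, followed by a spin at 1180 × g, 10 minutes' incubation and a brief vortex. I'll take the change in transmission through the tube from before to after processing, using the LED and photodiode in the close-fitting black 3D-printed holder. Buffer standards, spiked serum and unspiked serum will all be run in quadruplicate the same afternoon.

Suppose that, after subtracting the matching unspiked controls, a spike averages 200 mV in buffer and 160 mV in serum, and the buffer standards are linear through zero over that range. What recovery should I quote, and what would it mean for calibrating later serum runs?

What catches my eye is that serum makes up a quarter of the 24 µL, which is enough for its proteins, viscosity and colour to affect both the gold and the light passing through it. Could that be skewing the comparison? Reading each tube before and after processing handles its fixed optical offset, and the unspiked control removes endogenous thrombospondin-2 and nonspecific changes. Anything serum still does to the size of the spike's response is the matrix effect that a recovery experiment is meant to measure. The holder keeps the geometry and stray light under control, and everything is run the same afternoon, so I'm happy with the comparison.

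Because the standards are linear through zero, the signal ratio is also the ratio of measured to added concentration. That gives 160/200, so quote 80% recovery at that spike concentration, relative to buffer. Include the uncertainty from the quadruplicates, carrying through the scatter in the unspiked controls.

For later runs, a buffer curve would read about 20% low in this serum. I'd make the standards in pooled serum, subtract the pool's unspiked signal to get the slope, and keep the same 6 µL plus 18 µL format. Multiplying buffer-derived results by 1.25 is the equivalent correction, and you could use it routinely if recovery stays near 80% across your working range and in several donors' sera.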